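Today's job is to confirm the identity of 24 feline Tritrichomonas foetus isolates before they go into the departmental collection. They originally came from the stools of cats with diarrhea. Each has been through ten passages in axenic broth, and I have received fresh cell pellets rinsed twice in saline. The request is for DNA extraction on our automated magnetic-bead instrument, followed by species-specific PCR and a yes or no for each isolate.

I should load these pellets straight into the standard kit protocol and run the PCR as usual.

The combination of cats, protozoa and a bead instrument did make me pause. When the input is feces, inhibitors can follow the DNA into almost every extract and make infected animals look negative. For that material I would consider washing with 2:1 chloroform:methanol before lysis, then extracting the dried solids.

But that trouble comes from the stool itself, and these tubes hold cultured cells. Ten passages have diluted away the original fecal material, and the saline rinses have removed most of the broth. A solvent wash would have no fecal lipids to remove. It would only add hazardous waste and another chance to lose a small pellet.

I will resuspend each pellet in lysis buffer, staying within the kit's cell limit, and include an extraction blank. The plate will carry a reference T. foetus DNA and a no-template control. If those behave, I will record the identifications and repeat any unexpected negative from a new pellet.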